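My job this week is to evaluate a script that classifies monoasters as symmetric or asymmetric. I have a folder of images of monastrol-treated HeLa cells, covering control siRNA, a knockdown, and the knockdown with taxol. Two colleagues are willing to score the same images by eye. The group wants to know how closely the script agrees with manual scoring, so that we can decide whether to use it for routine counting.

Seeing knockdown and taxol together makes me think of DRG1. It promotes microtubule assembly, yet its depletion in HeLa cells gives the taxol-rescued asymmetry usually blamed on a lost growth restraint. Results differ between labs, so anyone reading such counts as faster growth should check EB3 comet speeds in their own depleted and control mitotic cells, and get the protein's role from independent assays.

My question, though, is whether two scoring methods give the same answer on the same pictures. That involves no inference about a protein, so an ordinary agreement analysis will do.

1. I will write down the definition of an asymmetric monoaster and the rules for excluding cells before anyone starts.
2. I will freeze the script's settings and leave out any images used to tune it, since those would flatter its performance.
3. I will give each cell an identifier, shuffle the images and hide the treatments. My colleagues will score independently, without seeing the script's calls. This matters most, because agreement means little if one set of calls influences another.
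4. For each scorer, I will make a two-by-two table against the script and calculate the fraction of matching calls. Cells the script fails to classify will be counted separately.
5. I will calculate Cohen's kappa as (observed agreement − chance agreement) / (1 − chance agreement), taking chance agreement from the table's row and column totals.
6. I will compare the two people in the same way, to see how well manual scoring agrees with itself.
7. After decoding, I will compare asymmetric fractions within each treatment and inspect the disputed cells for systematic errors.

The folder and two scorers are all I need. I will code the images today and base my recommendation on the agreement tables.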